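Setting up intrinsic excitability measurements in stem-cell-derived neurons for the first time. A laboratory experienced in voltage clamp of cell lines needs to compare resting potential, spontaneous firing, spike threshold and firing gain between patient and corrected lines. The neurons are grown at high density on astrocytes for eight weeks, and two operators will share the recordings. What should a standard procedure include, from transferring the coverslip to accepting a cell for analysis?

Use one written whole-cell current clamp protocol, with both operators blinded and recording both lines each day, across at least three differentiations.

Transfer each coverslip submerged, perfuse at 1 to 2 mL/min at 32 to 34 °C, equilibrate for 15 minutes and discard after an hour. Match saline osmolality to the culture medium. Include 10 µM NBQX, 50 µM D-AP5 and 10 µM gabazine so firing is intrinsic.

Use 4 to 6 MΩ pipettes with potassium gluconate internal, and handle the roughly 15 mV junction potential consistently. Approach with light pressure and change fields after failures, since spilled internal depolarizes neighbors. Set bridge balance and capacitance neutralization.

Read resting potential immediately at zero current and again ten minutes after sealing, then record two minutes of spontaneous activity. The wait matters because approaching and sealing may mechanically excite the cell and its neighbors for minutes. From −70 mV, apply 500 ms steps every five seconds, starting at −20 pA in 5 pA increments until firing saturates. Define threshold where the upstroke reaches 10 mV/ms, and gain as the rising slope of firing rate against current.

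Accept seals above 1 GΩ, ideally several, and access below 25 MΩ changing less than 20%. Log exclusions, but don't reject on resting potential or weak firing, which could be the phenotype. Because seal leak depolarizes small cells, check spontaneous firing cell-attached too, after the same wait. Pilot on shared coverslips until the operators agree. The sealing effect is uncertain in stem-cell-derived neurons, so compare threshold and gain at 2, 5 and 10 minutes in the pilot, and wait only five if both lines have settled by then.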